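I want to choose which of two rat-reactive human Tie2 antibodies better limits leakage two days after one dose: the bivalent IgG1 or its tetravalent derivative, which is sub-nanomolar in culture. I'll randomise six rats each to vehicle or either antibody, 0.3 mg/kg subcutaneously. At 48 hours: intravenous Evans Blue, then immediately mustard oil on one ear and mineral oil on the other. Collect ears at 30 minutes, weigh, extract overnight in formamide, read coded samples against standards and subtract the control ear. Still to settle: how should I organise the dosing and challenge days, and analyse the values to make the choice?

The extract reports all the dye in the ear, both leaked and still inside vessels. Mustard oil also dilates vessels, so subtracting the control ear leaves a little extra intravascular dye. To mislead you, that would have to rival the leakage and differ between antibodies. Thirty minutes of mustard oil normally drives far more albumin into the tissue than dilation adds, so it should not reverse a clear ranking.

The bivalent antibody could also lose through poor exposure. However, an IgG1 usually persists for days, and absorption and clearance are part of the performance you are choosing on. Terminal plasma would help explain a difference, but you need it only to attribute that difference to valency. If neither antibody works, both will simply resemble vehicle.

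Your design supports the choice. Run three blocks of six rats, two per treatment, staggering doses so that each challenge falls at 48 hours. Randomise order, balance the mustard oil side and dose dye by body weight. Calculate one value per rat, mustard minus control in ng dye per mg ear, and check that control ears are similar across groups. Fit treatment plus block, with the direct antibody contrast and its confidence interval as the primary result. Choose the antibody with less leakage, provided it also beats vehicle. If the interval spans useful differences in both directions, the ranking is unresolved.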